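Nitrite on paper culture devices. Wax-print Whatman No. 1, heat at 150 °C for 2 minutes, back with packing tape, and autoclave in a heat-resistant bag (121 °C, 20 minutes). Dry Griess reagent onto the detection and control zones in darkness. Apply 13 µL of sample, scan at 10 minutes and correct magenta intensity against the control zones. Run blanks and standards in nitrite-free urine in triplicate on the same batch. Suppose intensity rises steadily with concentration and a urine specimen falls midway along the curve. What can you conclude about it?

If this result proved wrong despite a good curve, the cause would have to be something the specimen experienced and the standards didn't. Autoclaving could alter the fibres or wax boundaries, but cellulose tolerates these conditions well, the reagent goes on afterwards, and your standards share any change in flow or colour development. Only substantial variation between devices would mislead you, and your triplicates should reveal that.

What the controls can't see is the specimen's own chemistry and history. Ascorbate can suppress Griess colour, while prolonged warm storage can let bacteria generate nitrite. Standards in urine cover ordinary matrix effects, and suppression would make you underestimate nitrite rather than invent it. A false mid-curve signal would take substantial bacterial growth after collection or strongly coloured urine, and nothing here suggests either.

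You can conclude that the specimen contains nitrite at approximately the concentration interpolated from your curve, within its working range. In fresh urine, that supports the presence of nitrate-reducing bacteria and is consistent with a urinary infection, although it doesn't identify the organism or give a bacterial count.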